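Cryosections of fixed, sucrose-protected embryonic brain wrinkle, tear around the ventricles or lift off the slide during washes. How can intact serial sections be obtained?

The usual culprits are incomplete infiltration, which leaves the ventricles unsupported, and insufficient drying, which lets sections lift.

1. Fix in 4% paraformaldehyde at 4°C, from 2 to 4 hours at E12.5 to overnight for late embryos. Shorten this for X-gal or sensitive antigens. Leave young brains in the head for support.
2. Sink the tissue in 15% and then 30% sucrose, followed by an hour or two in equal parts 30% sucrose and OCT.
3. Blot, soak in OCT for 30 minutes and remove bubbles. If the ventricles stay empty, nick an unneeded region to admit OCT. Freeze in dry-ice-cooled isopentane.
4. Equilibrate the block for 30 minutes at about −20°C, then cut at 14 to 20 micrometers with a fresh blade and the anti-roll plate. Go warmer if sections crack and colder if they wrinkle. Move the blade if tears recur along one line.
5. Collect on room-temperature Superfrost Plus slides, rotating through five or six slides to make matched series.
6. Dry for one to two hours before staining or storing at −80°C. Let frozen boxes warm before opening.
7. Wash gently in jars without shaking.

If sections still lift, postfix on the slide for 10 minutes and keep any antigen retrieval near 70°C. For persistent tearing, embed in 7.5% gelatin with 15% sucrose, which supports thin ventricular walls better.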